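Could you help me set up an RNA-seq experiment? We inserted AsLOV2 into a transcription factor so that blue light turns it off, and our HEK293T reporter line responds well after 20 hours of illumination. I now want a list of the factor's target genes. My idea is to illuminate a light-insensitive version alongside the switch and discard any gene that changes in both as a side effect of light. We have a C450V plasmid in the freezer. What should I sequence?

Build Q513L (full-length phototropin numbering) for that comparison. Overnight, C450V can still switch tenfold or more, so your filter could discard real targets. I532E/A536E can also keep switching.

Results differ between labs, so check before sequencing. Give Q513L, the parent switch and the factor lacking AsLOV2 your full 20 hours of light or darkness. Calculate reporter (dark − background)/(light − background), taking background from plain cells. Use Q513L only if its ratio is near one and its output resembles the parent's in darkness, since dead protein also ignores light.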